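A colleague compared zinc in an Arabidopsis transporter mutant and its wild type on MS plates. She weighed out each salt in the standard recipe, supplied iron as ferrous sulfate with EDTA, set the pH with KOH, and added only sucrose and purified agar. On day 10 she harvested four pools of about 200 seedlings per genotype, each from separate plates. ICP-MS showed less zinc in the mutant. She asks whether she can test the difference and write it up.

She can go ahead with the ordinary analysis. A result like this needs a second look when the plates come from a commercial MS premix, because a premix can carry citrate that the standard formula lacks. That chelator can lower seedling iron and open a zinc gap between genotypes that would otherwise look alike. The remedy in that case is to regrow the plants on medium made from individual salts, with citrate added as its own treatment.

Her plates were made from individual salts to begin with, and none of her additions supplies citrate. There is no hidden premix ingredient to investigate and no reason to repeat the growth.

She should express zinc per unit dry mass, treat each pool as one replicate, and compare the genotypes with Welch's t-test on the logged values. Back-transforming the difference gives the mutant-to-wild-type ratio and its confidence interval. Her report should give the recipe and the harvest day, since zinc differences can change as seedlings age. If the interval lies below one, she can report lower zinc under those conditions.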